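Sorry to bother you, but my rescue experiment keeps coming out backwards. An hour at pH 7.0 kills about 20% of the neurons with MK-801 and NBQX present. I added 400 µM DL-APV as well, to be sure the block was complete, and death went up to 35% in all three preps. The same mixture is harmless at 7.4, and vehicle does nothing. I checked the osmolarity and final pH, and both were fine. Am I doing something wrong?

Your technique sounds fine. My best guess is the L-isomer in DL-APV. Unlike D-APV, it potentiates the acid-sensing channel ASIC1a, which opens at pH 7.0 but barely at 7.4. Whether that explains the extra death needs checking.

1. Compare 200 µM D-APV, 200 µM L-APV and a fresh DL lot (for impurities) at both pH values, with and without 100 nM PcTx1 to block ASIC1a. Extra death with only L and DL, prevented by PcTx1, would support this explanation.
2. If D-APV also worsens death, it may prevent MK-801 from binding, since MK-801 needs open channels. APV then washes out quickly, leaving receptors unblocked. Keep MK-801 and NBQX in all washes and recovery medium.

For routine experiments, I would omit APV, as 10 µM MK-801 is normally sufficient, or use 50 µM D-APV. The remaining 20% may also involve ASIC1a, which released glutamate can potentiate despite your blockers, so try PcTx1 there too.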